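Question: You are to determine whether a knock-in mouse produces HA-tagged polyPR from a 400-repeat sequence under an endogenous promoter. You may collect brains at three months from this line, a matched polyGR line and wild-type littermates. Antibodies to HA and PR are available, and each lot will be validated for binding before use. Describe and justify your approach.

Model answer: Dead antibody is an obvious concern, but lot validation removes it. The subtler danger lies in applying both reagents to one kind of preparation, because measurements exposed to the same fault repeat each other's errors. Antibodies from different companies can likewise endorse one false blot band, probably through a cross-reaction common to their overlapping targets.

Even antibodies against separate epitopes both need enough accessible protein in a fixed section. Staining could thus yield two negatives and a false verdict of no expression. Long, endogenously expressed polyPR can behave this way while polyGR bearing the same tag stains, although the reason is unsettled.

I would first run quantitative RT-PCR between an upstream exon junction and the tag, normalizing to a housekeeping gene and then to the polyGR line. Since RNA does not prove protein, I would also sonicate unfixed brain in RIPA with 2% SDS and test the cleared extract by polyPR sandwich immunoassay. Signal above both control genotypes would establish expression, whatever sections showed.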